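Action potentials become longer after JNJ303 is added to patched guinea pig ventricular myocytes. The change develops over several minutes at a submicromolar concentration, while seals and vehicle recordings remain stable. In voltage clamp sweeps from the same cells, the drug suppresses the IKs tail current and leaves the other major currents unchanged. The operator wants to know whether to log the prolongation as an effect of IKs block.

A hasty entry would name the wrong current if the drug barely blocked that species' channel, as happens with JNJ303 in zebrafish ventricles. Here, the sweeps show selective IKs block in the very cells whose action potentials lengthened, so that concern does not apply and nothing needs fixing.

Average about ten beats before treatment and again at the steady drug response. Calculate each cell's change in duration at 80% repolarization, compare it with time-matched vehicle recordings, and log the excess prolongation as the effect of IKs block.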